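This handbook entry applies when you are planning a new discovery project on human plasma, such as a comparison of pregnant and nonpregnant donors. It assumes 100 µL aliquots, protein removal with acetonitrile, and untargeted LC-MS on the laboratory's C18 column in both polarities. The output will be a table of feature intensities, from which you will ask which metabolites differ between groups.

1. Include blanks and pooled controls in every step, so that they reflect the samples' preparation.
2. Mix 11.1 µL of 10% aqueous formic acid into each aliquot, giving 1%. Compared with acetonitrile alone, this strengthens average signal in both polarities and improves reproducibility, principally in positive mode.
3. Keep acid contact times equal, so that tubes remain comparable.
4. Only now add four volumes of cold acetonitrile, because acidifying finished extracts adds no signal.
5. Vortex, chill for 30 minutes and spin at 16,000 × g for 15 minutes at 4 °C to pellet protein. Collect the supernatant for injection.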